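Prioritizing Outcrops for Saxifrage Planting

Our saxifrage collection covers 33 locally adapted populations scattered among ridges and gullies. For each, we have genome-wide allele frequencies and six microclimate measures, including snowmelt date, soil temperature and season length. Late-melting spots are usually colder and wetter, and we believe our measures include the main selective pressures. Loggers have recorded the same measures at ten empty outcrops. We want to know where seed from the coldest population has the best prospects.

A few dozen populations cannot reliably disentangle correlated environmental effects, so joint estimates are noisy.

1. Fit each standardized variable in its own latent factor mixed model, because repeating shared signal can harm rankings less than that noise.
2. Make each effect vector a column of B, so all variables enter one genomic offset.
3. Prioritize outcrops with low dᵀBᵀBd/L, which indicates less mismatch. Here d contains identically scaled source-to-outcrop differences, and L counts SNPs.
4. Refit without each population to check stability, since the benefit is unconfirmed outside simulations.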